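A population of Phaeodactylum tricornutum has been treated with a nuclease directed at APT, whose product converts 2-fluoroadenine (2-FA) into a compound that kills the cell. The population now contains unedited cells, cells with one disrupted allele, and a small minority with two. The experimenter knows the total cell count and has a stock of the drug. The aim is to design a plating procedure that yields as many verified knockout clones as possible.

The cells to be recovered are freshly edited, and having a resistant genotype does not guarantee that such a cell will found a colony.

Let N be the number of cells plated, f the fraction with both alleles disrupted, r the probability that a knockout forms a colony, and b the probability that any other cell does. The expected colony count is:

C = Nfr + N(1 − f)b.

If genotyping confirms a fraction q of colonies as knockouts, Cq estimates Nfr. The yield is therefore:

Y = Cq/N ≈ fr.

Equal portions of one transformation share the same f, so their yield ratio on two media estimates the ratio of their r values. The better medium raises r while holding b near zero.

**Including 5 µg/ml adenine with 10 µM 2-FA does this, and the rise in r is substantial.** That fact is empirical, and its mechanism is unknown. Pathway logic would dismiss adenine because knockouts lack APT and synthesize purines de novo. A toxicity test would reject it because it inhibits wild type. Neither approach measures r.

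The procedure follows from these terms.

1. Leave the cells unselected for about two days, allowing leftover APT protein to decline.
2. Make half-salinity L1 agar containing 1.53 mg/L 2-FA and 5 mg/L adenine free base (37 µM).
3. Spread the entire transformation at several densities, recording N. On the first run, put half on 2-FA without adenine, since the evidence for the gain is narrow and the dose is only a working value.
4. Check b with guide-free cells on both media, which should remain clear. Check viability on plain agar.
5. If separate antibiotic plates without 2-FA are used to select an episome, lower their adenine to about 1 µg/ml, because many of those transformants retain APT.
6. Wait at least two weeks, count C, restreak, and genotype both alleles to obtain q and then Y. Verify any intended insertion separately.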